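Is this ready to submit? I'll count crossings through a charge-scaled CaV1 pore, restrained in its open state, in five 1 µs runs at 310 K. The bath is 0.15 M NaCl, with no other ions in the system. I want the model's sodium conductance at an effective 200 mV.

Pore closure would be the common worry, but your restraints cover that. The strong drive also catches my eye, since forcing can upset a contest in which one species obstructs another. In mixtures this pore goes from about 35 Ca²⁺ per Na⁺ at 100 mV to about one at 200 mV, probably as the calcium block gives way. That is why selectivity is measured at about 100 mV or less and compared at matched voltage.

But you have no calcium, so there is neither a block to lose nor a ratio to distort. Submit it as written. Divide the total charge carried, using unscaled ionic charges, by the total time and 0.2 V, and report that as the conductance at 200 mV.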